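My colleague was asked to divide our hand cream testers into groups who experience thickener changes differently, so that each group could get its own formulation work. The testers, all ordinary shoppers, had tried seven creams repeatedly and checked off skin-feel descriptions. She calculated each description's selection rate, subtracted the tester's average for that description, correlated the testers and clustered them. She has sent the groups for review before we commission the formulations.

These groups may reflect vocabulary alone. A shopper going from "light" to "rich" and another going from "watery" to "greasy" could notice the same transition yet land in separate clusters. Subtracting averages cannot move changes into matching columns. Within each tester's table of rates, compute the Euclidean distance between every two creams. Correlate those 21 distances across testers, then cluster on 1 − r. Support for this approach is still limited, so before funding separate formulations, check that the groups recur in separate halves of the trials and in direct difference ratings.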